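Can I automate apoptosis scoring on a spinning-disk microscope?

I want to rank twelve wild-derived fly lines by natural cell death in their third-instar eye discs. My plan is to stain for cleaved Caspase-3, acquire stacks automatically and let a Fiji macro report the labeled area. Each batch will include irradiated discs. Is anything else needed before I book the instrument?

Run an antibody pilot first. Your macro can only measure what gets labeled, and Caspase-3 may leave natural death invisible however good the irradiated discs look. You could end up ranking background.

Cleaved Dcp-1 can expose a band just in front of the morphogenetic furrow where Caspase-3 shows next to nothing. There are no numbers behind that comparison, and in some labs Dcp-1 is nearly blank too, so see what your flies give.

Use Dcp-1 at 1:200 and Caspase-3 at 1:500 on different sibling discs, as both are rabbit antibodies. Have the macro calculate the positive fraction anterior to the furrow from maximum projections. Lock exposure, laser power and threshold, inspect the masks, and verify that irradiation raises the value. For specificity, optix-GAL4 driving reaper/hid/grim RNAi should bring the signal close to zero relative to the driver alone.

If only irradiated discs stain with either antibody, try TUNEL before ranking anything. If Dcp-1 alone gives a band that passes the RNAi test, run all twelve lines with it.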